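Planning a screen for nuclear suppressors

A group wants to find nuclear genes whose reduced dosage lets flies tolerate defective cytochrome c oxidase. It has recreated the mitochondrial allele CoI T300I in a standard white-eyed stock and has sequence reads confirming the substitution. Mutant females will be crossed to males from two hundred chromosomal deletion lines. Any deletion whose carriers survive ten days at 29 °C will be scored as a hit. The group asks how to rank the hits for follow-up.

Ranking is meaningful only if the starting flies would otherwise die, and confirming T300I does not establish that. Its lethality requires leucine at position 109 of another mitochondrially encoded subunit, CoIII. Most stocks, including the w1118 tested, have proline there and give essentially healthy mutants. In that background nearly every deletion could pass as a suppressor.

Begin by sequencing the line's whole mitochondrial coding region and comparing it with the original mutant's. If it encodes proline, rebuild the allele in the original maternal lineage, or in the closest match homoplasmic for leucine, verified from the culture in hand. Use that lineage as the mother in every cross, since fathers cannot contribute the variant. Confirm both sites and homoplasmy, and put mutant and donor on the same nuclear background.

Next, check in a small trial that mutants without deletions die within five days at 29 °C. Then run the screen, rank deletions by how far they extend survival beyond that of siblings lacking them, and retest the best with fresh crosses.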